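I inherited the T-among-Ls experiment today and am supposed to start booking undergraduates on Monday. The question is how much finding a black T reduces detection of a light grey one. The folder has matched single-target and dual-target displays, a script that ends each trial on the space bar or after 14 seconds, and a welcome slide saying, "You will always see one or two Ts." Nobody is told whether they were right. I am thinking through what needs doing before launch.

Single-target accuracy depends on whether people will quit with nothing found. My slide promises a T, so they will persist until the first one, lifting that baseline without finding both more often. That would inflate my estimate, P(black alone) × P(grey alone) − P(both). I will write "zero, one or two Ts," allow finishing without clicking, and add some empty displays. The size of this bias is uncertain, so I will pilot and check that lone-target misses take about as long as hits, instead of running to the deadline.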